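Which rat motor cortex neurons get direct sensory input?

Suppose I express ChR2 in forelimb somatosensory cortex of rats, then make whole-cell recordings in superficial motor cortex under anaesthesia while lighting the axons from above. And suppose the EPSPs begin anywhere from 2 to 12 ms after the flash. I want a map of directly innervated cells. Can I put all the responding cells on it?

No, because the slower responses probably come through local neurons that the flash drives to fire. You need to find where the boundary lies.

In living mice, motor cortex EPSPs evoked at 20 mW fall into an early group that persists in topical tetrodotoxin (TTX) and a later group that is lost. The early group may not even need the 4-aminopyridine (4-AP) required in slices. For rats, take the mouse procedure as your starting point and validate it.

Collect baseline responses to 2 ms flashes at 20 mW across a 400 µm spot, defining latency as the time from light onset to 10% of peak. Put 1 mM TTX on the exposed cortex, make sure spikes are gone, and repeat. Score persistent responses as direct.

Next, retest several cells, especially those that went quiet, with 100 µM 4-AP added. A restored EPSP shows that TTX alone misses connections, so calibrate with the pair. If fast EPSPs persist and nothing is restored, skip 4-AP.

Finally, plot baseline latency by drug outcome. The 5 ms boundary belongs to mouse anterior lateral motor cortex, so derive your own. Keep the drugs if the distributions overlap, and otherwise map inferred connections by latency under unchanged illumination.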